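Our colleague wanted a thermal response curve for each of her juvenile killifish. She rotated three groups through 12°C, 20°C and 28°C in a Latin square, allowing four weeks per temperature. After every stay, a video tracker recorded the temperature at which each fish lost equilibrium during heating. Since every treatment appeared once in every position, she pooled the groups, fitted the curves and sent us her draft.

Each reading arises from the fish's current water and whatever persists from earlier treatment. Warm housing and heat testing can add roughly 1°C to tolerance a month into the cold, while earlier cold seems not to alter warm readings. A Latin square cannot cancel that one-way effect, so fish that reach 12°C after 28°C may have artificially flat curves.

She should fit `tolerance ~ temperature * sequence + log(mass) + (1 | fish)`, with temperature as a factor, and contrast sequences at each temperature using confidence intervals. If previously warmed fish read high in the cold, she should build the mean curve from first-period data and compare individuals only within sequences.

For the next batch, we recommend ascending temperatures, with constant-temperature controls for ageing and retesting. Any downward step should initially get six to eight weeks. That allowance is untested, and the evidence covers only one species at two temperatures, so she should check for a plateau using new, similarly treated spares on each date.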